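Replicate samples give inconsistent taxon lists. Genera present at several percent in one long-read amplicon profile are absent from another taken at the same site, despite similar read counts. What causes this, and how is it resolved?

The likeliest cause is too few intact template molecules entering the PCR. Each replicate amplifies a different handful, so genera drop out however deeply you sequence.

To check, run three PCRs from each extract and analyse them identically.

- If repeats of one extract disagree, template is limiting. Extract more material, shorten harsh bead beating, and pool replicate PCRs with fewer cycles. If a tenfold dilution amplifies better, clean up inhibitors.
- If repeats agree but extracts differ, suspect patchiness or uneven lysis. Homogenise a larger composite sample and standardise extraction.
- If the variable genera also appear in blanks, suspect contamination and repeat with fresh reagents.

First, though, check that the missing reads weren't simply assigned to a related genus. If the DNA remains scarce or fragmented, switch to short V4 amplicons.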